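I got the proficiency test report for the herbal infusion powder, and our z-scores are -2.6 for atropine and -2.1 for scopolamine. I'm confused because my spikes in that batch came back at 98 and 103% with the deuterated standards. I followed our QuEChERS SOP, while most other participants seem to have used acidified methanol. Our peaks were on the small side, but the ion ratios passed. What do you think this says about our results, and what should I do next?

Your results are probably biased low, most likely through incomplete extraction. Spikes and deuterated standards sit on the surface, while native alkaloids are inside the plant tissue. You can therefore get 100% corrected recovery while leaving real residue behind. Passing ion ratios only support identity.

I'd check these, in order of likelihood:

- Test extraction on the leftover PT material, in triplicate if possible. Compare your SOP with 2 g shaken for 30 minutes in 20 mL methanol/water/formic acid (60:40:0.4). If only the methanol results approach the assigned values, switch and revalidate.
- If both stay low, check your calibrants against an independent standard, since spiking from the same stock hides errors. Review salt and hydrate corrections, dilution factors and the reporting basis too.
- Compare internal standard areas in solvent and in blanks spiked before and after extraction. This separates partition losses from suppression. Either could explain the small peaks, but the labeled standards should correct both if added at the start. If your SOP uses water and citrate salts, the protonated alkaloids may be staying in the aqueous layer, so compare raw areas after shaking for 30 minutes in acetonitrile alone. That may enlarge the peaks without fixing the bias, so check it on the PT material too.

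If neither extraction nor calibration explains it, ask the provider for results by method and exchange an extract with another lab.

Log the investigation now. Both scores are questionable rather than unsatisfactory, but they point the same way. Confirm any fix on naturally contaminated reference material, then review past results near a limit, since those could have passed wrongly.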